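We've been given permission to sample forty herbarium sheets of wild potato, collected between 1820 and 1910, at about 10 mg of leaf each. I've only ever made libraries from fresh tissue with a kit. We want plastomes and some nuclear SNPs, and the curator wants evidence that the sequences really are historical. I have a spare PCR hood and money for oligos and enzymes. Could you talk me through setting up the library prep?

I'd use the Santa Cruz Reaction, an inexpensive single-stranded prep suited to degraded DNA.

1. Bleach the hood, site it away from PCR products and fresh potato, and practise on expendable leaf.
2. Extract half of each sample using PTB/DTT lysis and short-fragment silica purification, carrying blanks throughout.
3. Skip shearing and UDG, and match adapters to input following Kapp and colleagues (2021).
4. Dual-index with a uracil-tolerant polymerase, choosing cycles by qPCR and amplifying in another room.
5. Screen a million reads each, then sequence deeper for plastomes and use capture for nuclear SNPs.

Show the curator the blanks, short fragment lengths and mapDamage plots. Expect terminal C-to-T of only a few percent at this age. If DNA is plentiful, the double-stranded BEST protocol also works well.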